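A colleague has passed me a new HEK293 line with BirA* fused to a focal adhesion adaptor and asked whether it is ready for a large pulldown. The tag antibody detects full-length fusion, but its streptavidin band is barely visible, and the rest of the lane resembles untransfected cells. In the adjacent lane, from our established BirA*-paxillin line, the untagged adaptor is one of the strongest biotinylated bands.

A faint fusion can be healthy when the bait accepts biotin poorly and its neighbors still light up. This adaptor is readily labeled in the paxillin line, however, so that explanation does not apply. The new fusion also labels nothing else, and I can take the weak signal at face value as a labeling failure.

I will postpone the pulldown, compare fusion expression between the lines, check localization, and repeat with fresh biotin. If labeling stays at background, I will verify the ligase coding region and rebuild the construct as needed.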